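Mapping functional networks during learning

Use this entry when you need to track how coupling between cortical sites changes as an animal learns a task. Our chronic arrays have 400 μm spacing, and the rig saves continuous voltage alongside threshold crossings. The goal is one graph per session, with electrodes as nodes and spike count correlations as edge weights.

1. Measure each pair's fraction of crossings within ±0.5 ms. Chance is roughly the partner's rate times 1 ms. A widespread excess suggests shared background, which creates false edges even when waveforms look normal.
2. High-pass at 300 Hz, discard dead channels and subtract the median, giving X. This removes the array-wide signal but leaves more local background.
3. Compute the whitening matrix W = E(Λ + εI)^(−1/2)Eᵀ from the channel covariance EΛEᵀ, using a small stabilizing ε. This form preserves each node's electrode identity.
4. Flag events exceeding 3σ in WX, refit W on X without them, and whiten the entire recording. This is the essential step, because it decorrelates the background before it can become counts.
5. Threshold at −6σ of whitened background, adjusting after viewing waveforms. Discard deflections over 20σ as artifacts, and keep the deeper of minima within 0.2 ms to prevent double counting.
6. Repeat step 1 before building graphs, since the method has had little validation. Compare versions at matched rates, because lost spikes also weaken edges. Avoid conclusions about submillisecond synchrony, which whitening can distort.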